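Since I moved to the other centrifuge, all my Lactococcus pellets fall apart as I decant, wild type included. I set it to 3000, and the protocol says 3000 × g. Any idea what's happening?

Most likely the new centrifuge is set to 3000 rpm rather than 3000 × g. In a rotor with a 10 cm radius, that gives only about 1000 × g, which would leave every strain with a loose pellet. Check the units on the display, switch to RCF or × g, and enter 3000 again.

If it only takes rpm, look up the rotor radius and use RCF = 1.118 × 10⁻⁵ × radius in cm × rpm². For 3000 × g, you need about 5200 rpm at 10 cm or 4200 rpm at 15 cm, provided the rotor is rated for it. Ten minutes is usually enough, and the supernatant should be clear.

If it was already in × g, hard braking may be stirring up the pellet, so try a gentler deceleration setting. A change of rotor type can also matter, since a fixed-angle rotor leaves cells along the wall, where they can slide off. Decant promptly in one smooth motion with the pellet on the upper side, or pipette off the last bit. If the pellets are still soft, 4000 to 5000 × g for 10 to 15 minutes is fine for routine Lactococcus harvesting.

Recheck the OD of any suspensions you've kept from these spins, as you probably lost some cells.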